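Does no response mean no capacity? A pressure gradient that calms contractions in short rat lymph vessels rarely does so in healthy long ones, probably because shear is insufficient. Supplying arginine, a precursor of the relaxing signal, brings out the response. A capable system can simply be under threshold.

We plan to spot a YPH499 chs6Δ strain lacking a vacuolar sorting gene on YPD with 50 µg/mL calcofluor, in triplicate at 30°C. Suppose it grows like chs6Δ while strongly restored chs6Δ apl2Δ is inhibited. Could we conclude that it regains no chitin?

No. A single challenge, proven on a strong responder, may leave weaker ones silent. The apl2Δ control is our short vessel and the new mutant may be a long one, so partial restoration could be reported as absent.

Change the medium, which probably helps by increasing chitin production. Raising YPD to 100 µg/mL can inhibit trafficking mutants without extra chitin.

1. Prepare synthetic complete agar with 70 mM potassium phosphate, pH 7.0, to keep the dye soluble.
2. Add calcofluor to 50 µg/mL, reserving some agar for dye-free plates.
3. Retest beside chs6Δ, chs6Δ apl6Δ (weak positive) and chs6Δ apl1Δ (specificity control).
4. Measure chitin to confirm a positive or settle a doubtful negative.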